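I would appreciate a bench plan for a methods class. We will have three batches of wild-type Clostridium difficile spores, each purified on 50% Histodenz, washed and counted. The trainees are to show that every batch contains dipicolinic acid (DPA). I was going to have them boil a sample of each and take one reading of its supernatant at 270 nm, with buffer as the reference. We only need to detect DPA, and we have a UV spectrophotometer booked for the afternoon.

The reading arises because a dormant spore keeps a large store of DPA in its core. Boiling lets that store escape into the buffer, where it absorbs at 270 nm. Once the spores have been spun out, the supernatant's absorbance reports the released DPA, along with anything else in solution that absorbs at that wavelength.

That extra contribution matters in C. difficile spoVAC and dpaAB mutants. They have almost no DPA but can give strongly absorbing supernatants even without heat, which is why mutants that could lack DPA need paired unboiled samples and terbium fluorescence. All three of your batches are wild type purified on 50% Histodenz. Such spores lack the elevated background, so your single boiled reading is suitable for detection.

Have the trainees proceed as follows.

1. Mix each stock thoroughly, since spores settle, and use its count to put about 2 × 10^7 spores into 1 ml of buffer. Use the same buffer for all three batches and save some for the reference.

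2. Secure the caps so that the tubes cannot open or lose liquid, and boil the samples for one hour.

3. Let the tubes cool, then centrifuge them until the spores form a firm pellet.

4. Transfer the clear supernatants to fresh tubes. Leave a little liquid above each pellet, because stray spores scatter light and raise the reading.

5. Set the instrument to 270 nm and zero it on the saved buffer, using a cuvette that transmits ultraviolet light.

6. Read each supernatant, rinsing the cuvette between samples, and record the absorbance beside the batch name and spore count.

This fits comfortably into your afternoon on the instrument you have booked. The trainees should report DPA as detected in each batch whose boiled supernatant reads clearly above the buffer reference.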